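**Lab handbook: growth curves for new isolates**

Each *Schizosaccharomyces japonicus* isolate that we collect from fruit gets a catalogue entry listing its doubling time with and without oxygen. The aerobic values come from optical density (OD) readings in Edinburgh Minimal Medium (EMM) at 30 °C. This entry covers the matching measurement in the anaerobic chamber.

1. Pilot EMM in our chamber with reference wild type before scoring isolates. This species needs no added sterols and can approach aerobic rates in anaerobic EMM at 37 °C. However, laboratories disagree about EMM for unknown reasons, so a flat curve might wrongly be blamed on an isolate.
2. Start aerobic overnights at 30 °C, then preculture anaerobically in the same medium, purged of oxygen, through exponential phase. Measure the next passage, because lipids made in air support early divisions.
3. Compare EMM with yeast extract with supplements (YES), with and without oxygen, at the assay temperature. Failure in anaerobic EMM alone implicates the medium.
4. Include *S. pombe*, since its sustained growth suggests oxygen contamination.
5. If EMM fails, use a tested alternative: YES, or yeast nitrogen base without amino acids plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine.
6. Record the medium and the doubling time, ln(2)/μ, where μ is the exponential slope of ln(OD) against time.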